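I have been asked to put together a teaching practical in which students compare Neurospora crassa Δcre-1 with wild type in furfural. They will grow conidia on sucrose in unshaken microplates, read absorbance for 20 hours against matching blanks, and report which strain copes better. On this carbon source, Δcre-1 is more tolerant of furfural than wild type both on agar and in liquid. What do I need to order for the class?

The usual approach is to judge strains by absorbance alone, and its flaw is that a Neurospora deletion can be furfural-sensitive on agar while looking normal in still liquid. If the students were discarding unfamiliar mutants, I would want both formats, several doses and germination counts.

But they are demonstrating increased tolerance, which microplates can detect, in a strain whose advantage on sucrose appears in both formats. Agar would give them the same answer. I will order supplies for microplates only and have them compare lag and final growth, with untreated controls.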